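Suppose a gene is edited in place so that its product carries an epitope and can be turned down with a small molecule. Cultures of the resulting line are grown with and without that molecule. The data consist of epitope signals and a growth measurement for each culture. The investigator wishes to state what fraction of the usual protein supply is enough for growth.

The natural first move is to quote treated signal over untreated signal. However, two interventions separate a treated culture from wild type, the edit and the drug, and this ratio covers only the second.

Write the normalised protein amounts as P for the untreated parent, U for the untreated edited line and T for the treated edited line. The desired fraction is T/P, which expands to:

T/P = (U/P) × (T/U).

Quoting T/U thus silently sets U/P to one. An inserted cassette can break that assumption. With a fivefold rise, for instance, removing four fifths would just restore the usual supply. How often such shifts occur is poorly known, so each locus needs checking.

Since P gives no epitope signal, obtain all three amounts with a native-protein antibody or targeted mass spectrometry. Efficiency-corrected RT-qPCR within unchanged coding sequence is a fallback, although RNA only stands in for protein. Add a treated parent to expose drug effects, and record growth in all four groups.

Normal growth supports a claim that less protein suffices only when T/P is clearly below one. Even then, the remainder may be essential.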